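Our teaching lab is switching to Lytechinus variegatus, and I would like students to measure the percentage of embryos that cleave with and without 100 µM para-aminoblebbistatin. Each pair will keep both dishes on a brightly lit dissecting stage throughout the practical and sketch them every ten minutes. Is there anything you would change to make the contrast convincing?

Keep the treated dishes in a lightproof box, and give students a fresh drop for each quick, dimly lit look. Discard the drops afterward. Photostable as the drug is said to be, 5–7 minutes of strong fiber-optic light can set arrested embryos dividing while they are still bathed in it, erasing your contrast.

This behavior is known only from purple urchins, so rehearse with your species, comparing brightly lit and boxed samples at equal temperatures. If light triggers furrowing, let students try it deliberately after recording their counts.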